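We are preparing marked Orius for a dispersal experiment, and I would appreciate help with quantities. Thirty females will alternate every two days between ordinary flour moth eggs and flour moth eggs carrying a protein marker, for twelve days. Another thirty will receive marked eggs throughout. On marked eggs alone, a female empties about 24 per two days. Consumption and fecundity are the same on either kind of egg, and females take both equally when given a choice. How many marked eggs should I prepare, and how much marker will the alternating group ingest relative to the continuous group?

Plan on half as much marker, just as the schedule suggests.

A schedule overstates intake when a predator alternates between rich food and much poorer prey. It can then largely wait out the poor periods, apparently on reserves, and eats far less than the undernourished animals used for the baseline. Your females, however, reproduce equally well on both kinds of egg and accept them equally. The baseline already comes from well-fed animals, and they have no better meal to wait for. No extra discount is needed.

1. Calculate consumption directly. Alternating females have three marked periods, so each should empty about 3 × 24 = 72 marked eggs. Continuously fed females have six periods and should empty about 144.
2. Offer the same surplus in both groups. At 40 eggs per female per period, you need 30 × 3 × 40 = 3,600 marked eggs for alternation and 7,200 for continuous feeding. Prepare those 10,800 plus some for blanks and handling losses. The alternating group also needs 3,600 ordinary eggs.
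3. Start half the alternating females on marked eggs and half on ordinary eggs. Record the order, because it determines how recently each female has eaten marker when you sample her.
4. Keep some additional females on ordinary eggs throughout. They provide negative controls for the marker assay and a reference for survival and egg laying.
5. Count emptied eggs at every change and record any female deaths. Use dishes without predators to correct for eggs that collapse by themselves.
6. Divide corrected marked-egg consumption per alternating female by that per continuously fed female. Expect about 0.5. This also estimates relative marker intake, provided the eggs are evenly marked and emptied equally completely.

The amount still detectable at release will also depend on digestion since the last marked meal, so assay a few females from each starting order.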